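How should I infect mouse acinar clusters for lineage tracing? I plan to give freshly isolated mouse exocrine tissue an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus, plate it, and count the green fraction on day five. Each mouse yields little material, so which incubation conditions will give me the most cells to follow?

Try the refrigerator alongside the incubator. In fresh human clusters, overnight exposure to this pair labels more cells at 4°C than at the customary 37°C, once they are plated warm. That isn't established for mice, so split one preparation between those temperatures overnight. At each, run replicate wells with both viruses, at a multiplicity of infection of 100 each, and with reporter alone. Wash, plate directly, and count after five days at 37°C. Provided reporter alone stays dark, adopt cold if its advantage exceeds the scatter between wells. Otherwise, stay warm.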